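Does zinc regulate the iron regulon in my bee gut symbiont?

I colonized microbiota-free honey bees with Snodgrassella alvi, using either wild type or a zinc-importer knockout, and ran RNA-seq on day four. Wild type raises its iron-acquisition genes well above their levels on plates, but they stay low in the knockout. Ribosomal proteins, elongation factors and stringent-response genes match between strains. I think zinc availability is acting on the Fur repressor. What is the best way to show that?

You would get the same profile if the knockout had gone quiescent and stopped inducing genes altogether. Iron genes would stand out merely because wild type raises them so much. Matching ribosomal and stringent-response reads feel reassuring, but they describe the composition of the RNA pool, which can look normal when little is being made. This behavior is documented for one species in cultured macrophages, so here is how to check it in bees.

1. Build both strains with a fluorescent reporter driven by something unrelated to metals, such as IPTG, and confirm that both respond in culture. An always-on marker won't do, since it stays bright after synthesis stops.

2. Give inducer to one group of bees shortly after colonization and to another on day four, with vehicle groups for each. Find the briefest pulse that distinguishes wild type from vehicle. This pairing matters most: the early group shows that the mutant can receive and report the signal in the gut, and the late group tests the state you sequenced.

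3. Detect every bacterium with an independent label. For each biological replicate, compute the number brighter than the vehicle cutoff divided by the total. Compare with same-day wild type, which may itself have few responders.

4. Plate guts at both times so that you don't mistake death for inactivity.

5. Read the pattern. Viable knockouts that lose their early response are quiescent. An intact late response makes Fur, or a different gut microenvironment, worth studying. Without a wild-type response, you cannot conclude anything.

6. Delete fur in both backgrounds, if tolerated, and assay a target transcript in culture and in bees. If the double mutant is derepressed in culture yet remains low in bees, Fur isn't responsible.

7. Supplement zinc and, separately, complement the importer, watching growth and expression. Rescue points to zinc shortage but doesn't establish signaling through Fur.

For now, write only that the iron regulon is under-expressed.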